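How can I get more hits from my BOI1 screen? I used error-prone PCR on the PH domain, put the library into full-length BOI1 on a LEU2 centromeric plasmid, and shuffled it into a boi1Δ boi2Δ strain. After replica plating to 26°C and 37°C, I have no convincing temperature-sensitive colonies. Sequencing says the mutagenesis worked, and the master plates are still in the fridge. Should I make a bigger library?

Most people would screen more colonies or turn up the incubator, but first try your existing masters at 35°C. Boi1 with mutations near its lipid pocket can fail there and still support growth at 37°C. One possible reason is that hotter cells make more PI(4,5)P2, which props up the weakened domain. You may already have useful alleles that you scored as healthy.

Replicate every master to 26°C, 35°C, and 37°C, and look after two days. If you can manage only one warm plate, make it 35°C for full-length Boi1. Keep anything that grows in the cool incubator and fails in either warm one. Do this with the whole library, because adding 35°C only when confirming hits won't find the ones you passed over.

Next, spot your picks next to wild type at 26, 30, 35, and 37°C. Measure the shelf temperatures, since two degrees matter here. Confirm any rebound, and use each allele's worst temperature for experiments.

This advice rests on a few related alleles in one background, so run both warm plates if you can.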